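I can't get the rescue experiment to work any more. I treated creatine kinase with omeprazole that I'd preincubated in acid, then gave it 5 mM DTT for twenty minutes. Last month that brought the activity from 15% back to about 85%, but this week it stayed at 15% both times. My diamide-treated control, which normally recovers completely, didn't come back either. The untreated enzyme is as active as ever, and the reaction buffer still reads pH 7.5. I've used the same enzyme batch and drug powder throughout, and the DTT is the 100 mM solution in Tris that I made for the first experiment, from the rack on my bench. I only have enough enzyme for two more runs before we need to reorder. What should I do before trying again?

Make fresh DTT. After a month in Tris at room temperature, your stock has very probably oxidised, which explains why the diamide control failed too. Prepare 100 mM in water from powder and freeze single-use aliquots at −20 °C.

Before using any enzyme, test both stocks with Ellman's reagent. A final 4,000-fold dilution of good stock should read about 0.7 at 412 nm in a 1 cm cell. If the new one also reads low, use another bottle of powder.

Then run untreated, diamide and omeprazole samples together, scaled down if possible. Should recovery still be poor, give those same samples 20 mM DTT or 5 mM neutralised TCEP for an hour before spending your last run.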